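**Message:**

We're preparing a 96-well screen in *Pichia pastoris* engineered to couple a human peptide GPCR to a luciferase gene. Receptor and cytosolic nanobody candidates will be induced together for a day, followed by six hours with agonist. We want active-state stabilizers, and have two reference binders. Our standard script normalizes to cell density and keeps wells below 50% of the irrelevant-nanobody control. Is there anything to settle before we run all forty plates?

**Reply:**

Your script looks in one direction, while your induction scheme gives each binder two ways to act. Proteins made in a foreign host often fold or travel inefficiently, and a partner that holds them in shape may improve the yield. Enough additional copies can more than make up for each being partly blocked.

In your plates, a candidate that hinders G protein coupling might also bring much more receptor to the membrane. Its well would read above control and be logged as a failure. Correcting for cell density wouldn't help, because the change would be in receptors per cell.

I can only suspect this in *Pichia*. In baker's yeast, however, active-state nanobodies can give twofold to over tenfold higher agonist responses with no extra basal activity, most likely through chaperoning. Other combinations inhibit, so knowing where a nanobody binds is no basis for the threshold.

Run one plate first, with both references and the irrelevant control across an agonist titration, using the planned induction. Compare background-subtracted signals at zero and maximal agonist. Keep the script if the references inhibit. If they enhance, start by calling hits at about twice the control maximum, adjusted for control scatter, and require an unchanged baseline on retransformation.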